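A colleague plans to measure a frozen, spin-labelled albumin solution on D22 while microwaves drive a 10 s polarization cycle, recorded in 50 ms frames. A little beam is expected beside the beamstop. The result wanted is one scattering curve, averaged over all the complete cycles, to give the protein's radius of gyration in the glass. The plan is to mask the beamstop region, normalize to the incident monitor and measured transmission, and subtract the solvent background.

Most people would add the frames together and subtract an ordinary solvent curve, and here that is correct.

The setup does resemble one that needs more care. With this timing, D22's crossed-wire detector can modulate leaked beam by close to one part in a thousand. That matters when the goal is a weak change within the cycle, because the modulation survives subtraction of the cycle mean and likely extends into low Q. Such work calls for subtracting the time-dependent part of an identically cycled blank.

This colleague, however, wants only the average over complete cycles. A periodic departure from the mean sums to zero over each full period, so it drops out of that curve. The radius of gyration uses no differences between frames, and a cycled blank's oscillating part would have nothing to correct.

Sum the complete cycles, apply the planned mask and normalization, average radially and subtract the solvent in the usual way. Then fit the Guinier region for the radius of gyration. The plan is approved as written.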